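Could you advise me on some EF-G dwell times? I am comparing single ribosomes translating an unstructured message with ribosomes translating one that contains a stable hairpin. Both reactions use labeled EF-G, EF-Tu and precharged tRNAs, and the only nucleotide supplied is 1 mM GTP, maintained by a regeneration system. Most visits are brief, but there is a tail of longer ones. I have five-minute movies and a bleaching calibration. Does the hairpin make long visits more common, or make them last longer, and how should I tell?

The usual first move is to fit two exponentials to each message's dwells, and that is right here. Extra work is needed when GTP competes with a non-hydrolyzable analog such as GDPNP. Bound EF-G then appears to exchange nucleotides, and repeated capture of analog makes the slow lifetime depend on the mixture. You supply only GTP, so there is no analog to recapture and no ratio to titrate.

Use maximum likelihood with p(t) = (f/τslow)exp(−t/τslow) + ((1 − f)/τfast)exp(−t/τfast), allowing for your detection limit and censoring visits cut off by the movie's end. Confirm that this describes the data better than one exponential. Subtract your calibrated bleaching rate from each fitted rate, then bootstrap over ribosomes to get intervals on the differences between messages.

A larger f with the hairpin means that long visits make up more of the total, while a larger τslow means that they last longer. Both may change. Report them as ordinary residence measurements at 1 mM GTP.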